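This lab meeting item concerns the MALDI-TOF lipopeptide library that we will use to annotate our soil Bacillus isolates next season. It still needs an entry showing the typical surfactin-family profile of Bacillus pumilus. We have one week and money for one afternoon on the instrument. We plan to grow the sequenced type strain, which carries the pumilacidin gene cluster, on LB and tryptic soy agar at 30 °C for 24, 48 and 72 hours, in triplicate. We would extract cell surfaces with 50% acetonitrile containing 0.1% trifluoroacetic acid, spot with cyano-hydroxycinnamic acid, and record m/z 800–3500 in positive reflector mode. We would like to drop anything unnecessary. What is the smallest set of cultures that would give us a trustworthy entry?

Your plan has 2 media × 3 times × 3 replicates = 18 cultures, all of one strain, so what you can cut depends on where a misleading entry would most likely come from.

The chemistry is an unlikely source. Acidified acetonitrile recovers surfactin-family lipopeptides, brief exposure to 0.1% trifluoroacetic acid should leave their rings intact, and their ions, around m/z 1000–1150, lie within your window and above most matrix clusters. Medium salts will add sodium and potassium adducts, but these are predictable.

Medium and age can shift yield and homologue ratios, but usually leave the family recognisable. Since lipopeptides accumulate as colonies mature, one medium at 48 hours should serve.

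The strain is the harder problem. Carrying the cluster does not establish production, because laboratory propagation can select for regulatory or accessory defects. Bacillus subtilis 168, for example, retains its surfactin synthetase genes but has a defective sfp. I do not know that your strain has such a defect, but if it produces weakly or atypically, all eighteen cultures would share the problem, and you would find out on your only afternoon. Even a good producer cannot show by itself what is typical of its species.

I would therefore grow the type strain and two independent, securely identified, low-passage B. pumilus isolates in duplicate, giving 3 × 2 = 6 cultures. Use 48 hours at 30 °C on whichever agar you will use next season. Include an uninoculated agar extract as a blank and a surfactin standard to make any absence interpretable.

I am fairly confident that producers will share a series of peaks 14 Da apart, with varying intensities, and less sure that the type strain will be among them. Enter the shared series, labelling it provisional if only one strain is available or produces it.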